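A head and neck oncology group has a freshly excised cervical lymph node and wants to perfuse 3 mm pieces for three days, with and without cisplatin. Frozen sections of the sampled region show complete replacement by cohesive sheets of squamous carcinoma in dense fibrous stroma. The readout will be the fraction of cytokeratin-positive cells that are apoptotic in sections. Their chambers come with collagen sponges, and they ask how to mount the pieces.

Start from what a harvested piece contains:

Cells at harvest = starting cells + cells born − dead cells cleared − cells carried away.

The mount must keep the last term small. In lymphoid tissue that term is large, probably because lymphocytes are loosely anchored. They wash out through collagen sponges, and viability suffers. Such tissue belongs in 0.5% agarose, which retains cells while still admitting a few circulating CAR T cells.

This specimen came from a node, but the sampled region is entirely carcinoma and stroma. Squamous cells are joined by desmosomes and held within matrix, so gentle flow should carry few away. The last term is negligible for the cells being scored, and the usual mount follows.

Reserve a fresh piece, sandwich the others between collagen sponges, and perfuse matched chambers with cisplatin or vehicle. Section on day three and calculate:

Apoptotic fraction = apoptotic cytokeratin-positive cells ÷ all cytokeratin-positive cells.

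The drug effect is the treated fraction minus the vehicle fraction. Comparing the vehicle pieces with the fresh piece shows the damage from culture alone.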